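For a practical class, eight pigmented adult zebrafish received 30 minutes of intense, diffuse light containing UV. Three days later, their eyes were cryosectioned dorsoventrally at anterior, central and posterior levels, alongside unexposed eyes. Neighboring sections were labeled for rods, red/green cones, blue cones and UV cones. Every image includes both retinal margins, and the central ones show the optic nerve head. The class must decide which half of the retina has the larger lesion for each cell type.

**1. Where should the class divide the retina, and why?**

Trace the full arc from ventral to dorsal margin, call its length L, and divide at L/2. Record the nerve only for reference, because it lies ventrally. Rod and red/green cone damage forms a narrow band that can sit dorsal to the nerve but mostly ventral to the midpoint. Splitting at the nerve can therefore reverse the answer. Measuring both sides completely or normalizing their lengths leaves that band misassigned.

**2. How is each lesion measured?**

Record its ventral border a and dorsal border b as distances along the trace. Do this for every subtype, since UV and blue cone lesions can extend mainly dorsally while the others extend mainly ventrally. UV cone loss ends sharply. Rod loss is graded and needs a fixed threshold, such as at least 50% less rhodopsin than at matching unexposed positions.

Ventral extent is max(0, min(b, L/2) − a), and dorsal extent is max(0, b − max(a, L/2)). Divide each by L/2 and multiply by 100.

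For practice, imagine L = 4,000 µm, a = 1,700 µm and b = 2,100 µm. The lesion covers 15% of the ventral half and 5% of the dorsal half, yet a nerve at 1,600 µm would make it all look dorsal.

Repeat at all three matched levels and compare halves within each fish. If severity matters too, count cells at set distances from the midpoint, because extent does not give the fraction lost.

**3. How should the conclusion be checked and qualified?**

Plot borders, midpoint and nerve on one axis, and report the damage between the two landmarks. Move the midpoint each way by the tracing error and recalculate, since ratios for narrow bands shift easily. Albino fish, other lamps or longer exposures may give different patterns and need their own maps. Position alone does not show that cells are intrinsically more susceptible.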